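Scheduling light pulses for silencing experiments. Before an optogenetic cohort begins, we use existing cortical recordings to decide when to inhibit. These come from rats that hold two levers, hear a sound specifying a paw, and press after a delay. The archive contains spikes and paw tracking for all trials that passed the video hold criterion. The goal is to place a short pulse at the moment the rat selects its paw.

Aiming straight at the earliest selectivity peak could spend a cohort silencing feedback from tiny paw movements.

1. Reference accepted trials' paw traces to before the sound, so early twitches remain visible.
2. Decode the instructed paw from cue and delay motion in each rat, using cross-validated linear discriminants against shuffled labels. Passing the hold criterion does not make motion uninformative.
3. Target the peak if it also appears in rats that decode at chance, since visible movement then explains it poorly. Otherwise, flag it as possibly movement-related and time the pulse from those rats' tuning.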